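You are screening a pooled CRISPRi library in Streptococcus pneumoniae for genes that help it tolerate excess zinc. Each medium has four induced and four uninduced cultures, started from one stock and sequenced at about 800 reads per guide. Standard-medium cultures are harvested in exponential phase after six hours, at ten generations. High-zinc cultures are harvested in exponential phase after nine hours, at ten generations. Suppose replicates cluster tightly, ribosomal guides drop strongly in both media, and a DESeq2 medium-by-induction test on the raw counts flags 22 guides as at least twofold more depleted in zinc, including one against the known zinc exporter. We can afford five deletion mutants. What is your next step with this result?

The zinc cultures grew for three hours longer, so I first wonder whether their guides simply had more opportunity to drop out. However, both dilution of existing protein and competition between strains depend mainly on doublings, and both media reached ten generations in exponential phase. Strong ribosomal depletion in each also argues against zinc disabling the repression machinery.

The inducer could have effects of its own, and dCas9 is a burden to express. Those costs should fall on nearly every strain alike and largely cancel in relative abundance. Preexisting differences in the library are covered by the shared stock and uninduced cultures. Raw counts are what DESeq2 expects, the interaction asks the right question, and four tight replicates at 800 reads per guide make sampling noise an unlikely source of twofold effects.

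Zinc itself does more than load the exporter. It competes with manganese uptake and can weaken oxidative stress defences, so some hits may concern manganese supply. I would still count those as zinc tolerance genes. Slower growth could change the cost of some knockdowns nonspecifically, but a short list containing the known exporter does not look like a wholesale shift in physiology.

The repressor also does more than silence its target, because blocking transcription affects downstream genes in the same operon. My 22 guides may therefore represent fewer loci, and the gene named by a guide may not be the responsible one. That affects how I spend five mutants, but gives me no reason to repeat the screen.

I will go ahead with five nonpolar deletions from the strongest distinct loci, skipping the known exporter and favouring genes whose knockdown costs little in standard medium. I will inspect operon structure before choosing each gene, compare the mutants with their parent in both media, and complement those that are zinc sensitive. I am confident the screen justifies this, and I expect most, though perhaps not all, to validate.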